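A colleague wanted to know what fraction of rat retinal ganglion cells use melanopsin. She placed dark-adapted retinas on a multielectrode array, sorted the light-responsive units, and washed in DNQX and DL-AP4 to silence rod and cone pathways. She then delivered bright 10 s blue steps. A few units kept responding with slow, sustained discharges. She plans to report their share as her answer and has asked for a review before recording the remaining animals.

Every cell she counted had to spike on melanopsin current alone. That favors M1 cells, whereas weaker currents probably just modulate synaptically driven firing. If rats resemble mice, she could miss about two thirds of the candidates.

The remaining retinas need a second classifier before the drugs go in. She should design melanopsin-high and melanopsin-low spectra matched for both rat cone opsins, with even the low one transiently saturating rods. After 90 minutes of dark adaptation, she should interleave ten 10 s steps of each, separated by 80 s of darkness. A unit passes if the high spectrum raises firing in the last 5 s or the following 10 s (t-test, p < 0.0025), without an equivalent rise in the first 0.5 s.

Most importantly, passing either test is enough. The two find almost separate populations, so demanding confirmation would discard most candidates.

Results are mixed across labs, and these cells remain putative. She should check the approach in rats by inspecting onsets for widespread mismatch and, if possible, testing melanopsin-deficient tissue.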